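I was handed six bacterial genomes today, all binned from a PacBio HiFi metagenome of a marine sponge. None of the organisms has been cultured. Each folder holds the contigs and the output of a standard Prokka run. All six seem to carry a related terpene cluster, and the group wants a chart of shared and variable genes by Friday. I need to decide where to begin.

These gene lists were made in stages: Prokka predicted RNAs, then called coding sequences, then threw away those overlapping an RNA. So one shaky antisense tRNA could have cost me a cyclase, however accurate the reads were. I would probably have blamed binning or called it evolution.

Could I load the GenBank files with gene finding enabled? No, antiSMASH only calls genes on records that have none. I need the bare contigs, for all six bins and any published relatives:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir bin1_out bin1.fna`

I'll match genes by protein similarity and order. The group will want their locus tags, which I can map back by coordinates and strand, flagging disagreements.

Every blank in my chart then gets a tblastn search and a look at the interval. A gene-sized space holding only a tRNA sends me to Prokka's log. A position beyond a contig's end stays unresolved.

I have no good estimate of how common these losses are, but comparing both sets of calls will tell me about these bins.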